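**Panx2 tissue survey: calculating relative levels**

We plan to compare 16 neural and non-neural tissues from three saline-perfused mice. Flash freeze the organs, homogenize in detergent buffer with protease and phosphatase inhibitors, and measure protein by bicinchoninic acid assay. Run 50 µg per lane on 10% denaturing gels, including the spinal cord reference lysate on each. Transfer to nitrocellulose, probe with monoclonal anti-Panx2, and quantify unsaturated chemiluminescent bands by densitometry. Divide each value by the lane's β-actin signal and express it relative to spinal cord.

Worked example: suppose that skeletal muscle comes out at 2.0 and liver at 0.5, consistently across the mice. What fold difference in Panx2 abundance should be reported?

No fold difference in Panx2 abundance should be reported from these values. The arithmetic gives fourfold, but that compares Panx2-to-β-actin ratios, which reflect abundance only if both tissues contain similar amounts of β-actin per microgram of protein.

They do not. Skeletal muscle fibers use mainly α-actin and contain very little β-actin, so the small denominator inflates the muscle value. If muscle had a quarter of liver's β-actin signal, identical Panx2 bands would produce the entire fourfold difference. An antibody that cross-reacts with the abundant α-actin would bias the result the other way. Expressing both values relative to spinal cord divides them by the same number and corrects nothing, and agreement among mice only shows that any bias is reproducible.

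Instead, stain each membrane for total protein before probing, divide Panx2 by the whole-lane signal, and then express it relative to spinal cord. For existing blots, the uncorrected Panx2 bands give a provisional comparison, since each lane received 50 µg, provided transfer was even. Report the result as relative Panx2 per unit of total protein.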